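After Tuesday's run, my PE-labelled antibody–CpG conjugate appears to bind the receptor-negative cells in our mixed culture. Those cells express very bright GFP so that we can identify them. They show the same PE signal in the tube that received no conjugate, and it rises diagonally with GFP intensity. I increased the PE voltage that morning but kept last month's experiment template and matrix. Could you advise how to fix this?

You need a new compensation matrix made at Tuesday's voltages. GFP spills into the PE detector, and raising the PE voltage increased that signal, so last month's matrix now subtracts too little. The identical diagonal in the tube without conjugate shows that this signal isn't binding.

Run unstained GFP-negative cells, your GFP cells alone, and a PE-only control at exactly Tuesday's settings, which are usually recorded in the FCS files. Each positive control should be at least as bright as your samples, with a negative of matching autofluorescence. Use the actual GFP cells and their parental line if available, since FITC has a different spectrum. For PE, use receptor-positive cells or capture beads stained with your conjugate. Include single stains for any other colours, then recalculate the whole matrix.

Tuesday's data are probably recoverable, because most digital cytometers store uncompensated values. Apply the new matrix in your analysis software, provided instrument QC has been stable. For a quick check today, use Tuesday's no-conjugate tube to estimate the GFP spillover into PE. With correct compensation, the diagonal should flatten, leaving the PE median about the same across GFP intensities. Events that are off scale in either channel can't be corrected, so rerun at lower voltage if there are many.

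The brightest GFP cells will still show a wider spread in PE, which compensation cannot remove. View them on a biexponential axis and set their PE gate using the no-conjugate tube. Only a shift above that control would suggest real binding. If the spread hides weak signals, excite PE with a 561 nm laser if you have one, as it barely excites GFP, or label the next batch with Alexa Fluor 647. From now on, settle the voltages first and record compensation controls afterwards.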